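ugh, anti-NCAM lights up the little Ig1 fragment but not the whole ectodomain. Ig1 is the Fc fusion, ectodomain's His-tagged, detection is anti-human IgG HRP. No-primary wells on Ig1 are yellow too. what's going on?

Your anti-human IgG HRP is binding the Fc on the Ig1 fusion directly, assuming it's the usual human Fc. That's why the no-primary wells are yellow, and it means the Ig1 signal isn't yet evidence that your antibody binds.

Check the primary's species first. If it's mouse or rabbit, the secondary is wrong, which explains the blank ectodomain too. Switch to the matching secondary, cross-adsorbed against human IgG. If it's human or humanized, use anti-human kappa or lambda HRP to match its light chain, since the Fc fusion has none. Biotinylated primary with streptavidin HRP also works. Avoid Protein A or G, and don't just subtract a background that large.

For the repeat, coat Ig1-Fc, ectodomain and an unrelated Fc fusion at about 2 µg/mL, titrate the primary down from 10 µg/mL, and include no-primary wells for each. Add anti-His on the ectodomain to check coating.

If the primary is human, the blank ectodomain still needs explaining. A flat anti-His signal points to bad protein or coating, so try a fresh aliquot. If anti-His is fine, try capturing the ectodomain by its tag or staining NCAM-positive cells, because coating can hide an epitope. If both NCAM proteins and the cells stay negative while a known anti-NCAM works, suspect your primary.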